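How many substances make one band? When the protein LC3B is joined to lipid in a test tube, it moves faster on a gel. A soluble intermediate can move equally fast, exaggerating the yield until the membranes are spun down and measured separately.

Similarly, in cells infected with mycobacteria, the protein gasdermin D can yield two nearly equal fragments, only one matching the pore-forming form. Different antibodies recognise both, so their agreement settles nothing. In each case, a shared position lends the expected species another's signal.

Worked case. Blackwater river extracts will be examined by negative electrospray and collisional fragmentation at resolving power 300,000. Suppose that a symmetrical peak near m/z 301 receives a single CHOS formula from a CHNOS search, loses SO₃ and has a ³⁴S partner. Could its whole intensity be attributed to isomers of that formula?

The peak, roughly 1 mDa across, corresponds to the band. The sulfur loss and isotope resemble the agreeing antibodies, since both would appear whether or not it was mixed. They support sulfur's presence, but attributing everything to it risks an overestimate.

Such peaks can also enclose different compositions containing P, Cl or F. These cannot be spun apart, so use their fragments. Before applying any subformula filter, subtract measured product masses from the precursor mass and match against losses that include those elements, beginning at ±0.2 mDa. If incompatible losses recur above decoy rates, report the peak as possibly mixed or misassigned, and reassign it. Seek higher resolution or, for chlorine, the ³⁷Cl partner at +1.9970 Da.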